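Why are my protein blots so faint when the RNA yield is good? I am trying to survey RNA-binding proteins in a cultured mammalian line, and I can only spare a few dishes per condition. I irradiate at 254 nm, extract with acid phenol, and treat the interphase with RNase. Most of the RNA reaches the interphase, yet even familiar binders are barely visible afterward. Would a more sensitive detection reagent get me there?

Best answer: Change the crosslinker first. A transcript needs only a few attached proteins to reach the interphase, and UV probably leaves most of its partners unlinked. Good RNA yield can thus coexist with poor protein yield, and better detection cannot restore what was lost.

Treat the cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then quench with 125 mM glycine for 5 minutes. Carry out three TRIzol separations, precipitate and heat the interphase, digest with RNase, and collect protein from the organic phase of a final separation. Expect considerably more protein than UV gives.

Before committing your samples, blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. Recovery of hnRNP C and SRSF1 should require RNase, and actin and histone H3 should stay out. This also measures your own gain, which matters because the evidence covers only HEK293T cells and a few markers.

Do not assume that stronger fixation stays equally clean. Even this dose can capture indirect partners, so verify your key candidates with UV.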